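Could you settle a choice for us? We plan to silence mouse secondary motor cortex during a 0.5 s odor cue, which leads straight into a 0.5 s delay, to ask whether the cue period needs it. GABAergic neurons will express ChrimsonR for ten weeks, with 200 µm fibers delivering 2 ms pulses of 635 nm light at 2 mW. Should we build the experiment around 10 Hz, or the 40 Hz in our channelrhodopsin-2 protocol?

Your conclusion depends on the manipulation ending at a boundary, yet what you control is only when the stimulus ends. A circuit suppressed through its own inhibitory cells can stay quiet well after the drive stops, much longer than the decay of its channels and synapses would suggest. Nobody yet knows why.

Your boundary is the start of the delay. If cortex is still suppressed then, mice that need it only for the delay will make errors on cue-light trials, and you will credit the region with processing the odor.

Build around 10 Hz. With ChrimsonR in GABAergic neurons, pulses 100 ms apart can silence this cortex completely, whereas faster trains can leave inhibition behind. The evidence is limited, so confirm the rate with an optrode in awake mice at ten weeks of expression. Try 5, 10, 20 and 40 Hz about 20 times each, recording 4 s of baseline, the 0.5 s train and several seconds afterward. Keep the lowest rate that suppresses firing almost completely, provided recovery takes only a small part of the delay. If you later add the superior colliculus, calibrate it separately, starting at 20 Hz.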